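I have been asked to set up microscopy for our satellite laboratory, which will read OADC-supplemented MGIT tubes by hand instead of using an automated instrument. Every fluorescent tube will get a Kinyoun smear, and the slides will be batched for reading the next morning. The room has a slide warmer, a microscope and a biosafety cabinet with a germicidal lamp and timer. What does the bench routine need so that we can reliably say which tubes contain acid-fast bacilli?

Smears of mycobacterial broth stay on glass poorly when heat is the only fixation, even with albumin in the medium. If I rely on the warmer alone, I should expect low counts and roughly one positive culture in three reading negative. Following heat with UV-C leaves far more bacilli to see and all but ends those misses. Reading the tubes by hand changes none of this, since the same broth goes onto the slide.

Our OADC already supplies about 0.5% bovine serum albumin, which UV-C turns into a film that survives staining, so I have no adhesive to order. My routine would run like this.

1. Inside the cabinet, spread a drop over a 1 cm circle and let it air-dry.
2. Heat-fix at 65°C for 2 hours.
3. Lay the slides under the germicidal lamp, uncovered and smear side up, for at least 4 hours while nobody is using the cabinet.
4. Stain by Kinyoun in the morning, still handling the slides as potentially infectious.

Four hours is a figure for fixing film from cell-free medium, and the best time for keeping bacilli under our lamp may be different. Before we report anything, I will make paired smears from a positive tube, mask one with paper during the exposure and count 100 fields on each. The exposed slide should have clearly more bacilli. If both wash clear, I will check the lamp's dose and whether the tube received its enrichment. A smear of uninoculated medium will go along to show artifacts or carryover.

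I must also warn the readers that these smears look hazy and can have a darker background, with more debris and contaminants.

The overnight gap gives us the time we need. I will write the routine as heat, then UV-C, then stain, and run the paired counts on our first positive tube.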